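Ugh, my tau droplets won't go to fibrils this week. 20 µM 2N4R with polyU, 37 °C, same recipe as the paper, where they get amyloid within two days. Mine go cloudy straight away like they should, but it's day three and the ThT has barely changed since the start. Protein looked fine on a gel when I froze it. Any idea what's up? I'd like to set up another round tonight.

My best bet is that nothing has nucleated. Wild-type 2N4R forms droplets easily but fibrils reluctantly, so small differences in shaking, surfaces or polyU batch can cost you days. Check whether the paper used agitation, a bead or a mutant like P301L.

Next I'd suspect oxidation, since tau's two cysteines can form an internal disulfide that resists aggregation and won't show on a reducing gel. Degraded RNA is also possible, especially if the cloudiness has faded.

Before setting up, add fresh ThT to some old sample, as a jump would point to the dye. Bring another aliquot to 500 mM NaCl to dissolve the droplets, spin at 100,000 g for 30 minutes and run a gel. Plenty of pelleted tau suggests aggregates that ThT is missing.

Tonight, thaw fresh tau, give it 30 minutes with 1 mM TCEP, and use fresh polyU in RNase-free buffer. Run your usual recipe alongside half and double the RNA, shaking at around 300 rpm with a glass bead. Add a positive control with 5 µM heparin instead of polyU, plus a well with 2% sonicated tau fibrils if anyone has some.

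If only seeding rescues the polyU reaction, it's nucleation. If only heparin works, try another polyU lot. If even heparin stays flat for three days, make fresh protein.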